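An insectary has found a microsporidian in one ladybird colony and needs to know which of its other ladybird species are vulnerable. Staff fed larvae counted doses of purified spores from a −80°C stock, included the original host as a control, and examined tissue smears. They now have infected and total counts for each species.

If larvae average m successful spore invasions, independent events give an infected fraction of 1 − exp(−m). Suppose storage reduces m. A permissive host with large m stays mostly infected, while a marginal host drops below detection. A passing control therefore cannot validate negatives. Before calling any species uninfected, purify spores from live hosts and feed them that day, never frozen, at equal doses with controls. The storage evidence is scant and comes from nematodes, so check by testing one preparation before and after freezing in your least susceptible confirmed host.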